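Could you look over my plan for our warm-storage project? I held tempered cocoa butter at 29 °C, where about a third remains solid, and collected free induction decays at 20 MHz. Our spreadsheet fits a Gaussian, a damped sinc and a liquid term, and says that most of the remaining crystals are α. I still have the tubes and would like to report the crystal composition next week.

Hold that conclusion, because the Gaussian can absorb β/β′ signal that one sinc misses, reversing the apparent dominant form. Remeasure with 100 µs of FID followed by CPMG echoes. Fit everything by non-negative least squares over fixed grids, allowing α Gaussians, exp[−½(t/T)²], only at 11–13 µs. Give β/β′ both damped sincs (0.145–0.190 rad/µs, damping calibrated on well-tempered butter) and exponentials (17–45 µs). Add semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials. Each class's share of the summed amplitude estimates its fraction. Confirm the dominant form by diffraction.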